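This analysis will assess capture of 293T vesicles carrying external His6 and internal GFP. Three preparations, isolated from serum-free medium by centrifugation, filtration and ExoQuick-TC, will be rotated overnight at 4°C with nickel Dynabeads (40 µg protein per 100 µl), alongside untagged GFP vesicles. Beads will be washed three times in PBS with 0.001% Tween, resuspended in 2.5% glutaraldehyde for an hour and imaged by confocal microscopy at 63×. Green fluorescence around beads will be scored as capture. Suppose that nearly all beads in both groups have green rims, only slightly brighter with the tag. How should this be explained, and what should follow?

Let's start at the green rim and work backwards. We are treating green as GFP, but the last thing the beads experience is an hour in 2.5% glutaraldehyde. That reacts with amines to form products that fluoresce broadly, including in the GFP channel. Any protein coating a bead can therefore become a green rim, whether or not it belongs to a vesicle. The beads can add some fluorescence of their own.

Would there be enough protein? Very probably, because ExoQuick precipitates soluble proteins along with vesicles, even from serum-free conditioned medium. Overnight contact with nickel beads, followed by mild washes without imidazole, will leave a coat in both groups. The fixative is concentrated and unquenched, while each vesicle carries little GFP, so this background could readily match or exceed the real signal. Our untagged control shows that the rims don't require His6, but it cannot tell us why, since it contains both GFP and fixed protein.

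We should also consider real, nonspecific vesicle binding. That is plausible under these conditions and may contribute. However, it would have to be demonstrated without the fixative before we concluded that the tag barely helps. Likewise, the slight extra brightness could reflect specific capture on top of a large background, or simply more adsorbed protein.

Our likeliest explanation is glutaraldehyde-induced fluorescence, so we should not score these rims as capture or declare that the tag has failed. Next we should split the washed beads and image them unfixed and fixed at identical settings, including bare beads and beads exposed to vesicles without GFP. Rims appearing on the GFP-free sample after fixation would confirm the artefact. If untagged GFP vesicles still give rims above background when unfixed, we should add blocking and roughly 10–20 mM imidazole. Specific capture should then show as a tag-dependent signal that high imidazole releases, supported by blotting the eluate for GFP and a vesicle marker.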